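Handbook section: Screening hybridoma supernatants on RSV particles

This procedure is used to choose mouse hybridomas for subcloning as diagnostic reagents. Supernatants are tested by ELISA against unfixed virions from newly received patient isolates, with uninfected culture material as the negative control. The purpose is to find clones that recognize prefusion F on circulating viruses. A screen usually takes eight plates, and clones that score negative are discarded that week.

The detail that matters is that the antigen is unfixed virus from new clinical isolates. Many such isolates deteriorate faster at 4 °C than at 20 °C. Customary refrigerated coating could therefore deplete prefusion F, leave total F intact and lead you to discard the clones you wanted.

1. Hold and coat untested isolates in PBS at a controlled 20 °C. Do not assume that ice is safe or that a laboratory strain's protocol will transfer, because sensitivity differs between viruses.
2. Allow one to two hours for coating, then block and screen at once. Prefusion F also decays at 20 °C. Do not refrigerate blocked plates, since that reintroduces cold exposure.
3. Qualify each isolate before screening. Compare 4 °C with 20 °C at time zero, 12 hours, 24 hours and the working duration, counting cold purification steps. Loss can begin late, so a short check cannot approve a longer hold.
4. Develop at least three wells per condition with AM22 to obtain prefusion signal P, and three with palivizumab to obtain total signal T. Subtract background from both. Palivizumab alone would miss the damage because it binds either conformation.
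5. Compute retention as P/(P + T) divided by the same index at time zero. This tracks relative change and is not an absolute prefusion fraction.
6. Adopt the condition with the greatest retention and enough total signal. Refrigeration is permitted if it passes. Otherwise, keep any unavoidable overnight coat sealed, at 20 °C and as short as possible. If both overnight conditions fall well below baseline, coat on screening day.
7. Put both control antibodies on all plates, so that poor antigen is not mistaken for negative clones.
8. Titrate separately whenever infectivity is required. Noninfectious particles can still bind AM22, and rewarming does not revive them.

Qualification is necessary because the conformational evidence is limited, bound virions may differ from suspended ones, and the suggested buffer and times are unvalidated.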